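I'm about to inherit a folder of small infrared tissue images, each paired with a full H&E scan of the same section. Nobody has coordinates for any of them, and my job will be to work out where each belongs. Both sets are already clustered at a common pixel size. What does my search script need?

I'd reach for mutual information (MI), but it tends to peak in broad background areas, even with a background class. I want tissue–background pairings to cost something while tissue clusters pair freely. Restricted mutual information does that, though it isn't proven better on its own:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

So I need background masks for both images. The fraction of pixels in both masks is b, and in exactly one is m. I'll count background in MI, use natural logs, and skip the last term when b = 0. Having no known positions, I'll maximize RMI at α = 0.25.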